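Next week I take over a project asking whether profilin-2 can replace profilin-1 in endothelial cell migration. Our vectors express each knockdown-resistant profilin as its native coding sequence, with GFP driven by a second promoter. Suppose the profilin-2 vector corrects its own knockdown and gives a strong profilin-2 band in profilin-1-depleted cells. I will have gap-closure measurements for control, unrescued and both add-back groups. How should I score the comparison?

I would distrust a failed replacement if GFP were attached to the profilin, because a tagged actin-binding protein can rescue itself and still miss a substitution. Here GFP is made separately, so I'm already testing untagged profilin-2, with expression and self-rescue covered.

I'll compare each add-back with the unrescued and control groups across independent experiments, as usual. If profilin-2 restores closure, I'll report substitution at that dose. If only profilin-1 does, I'll report a profilin-1-specific function in this assay.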